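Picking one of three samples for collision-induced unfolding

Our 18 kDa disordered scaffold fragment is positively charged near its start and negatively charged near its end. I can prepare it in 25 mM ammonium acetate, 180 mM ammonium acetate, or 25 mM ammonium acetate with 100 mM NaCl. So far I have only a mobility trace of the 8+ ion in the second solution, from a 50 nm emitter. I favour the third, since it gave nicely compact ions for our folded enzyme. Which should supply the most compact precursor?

Accepted answer: Use the 25 mM ammonium acetate alone. Your enzyme has a folded core, whereas this fragment probably depends on its ends attracting each other to stay compact. Salt weakens that attraction before spraying, and the opened chains become larger, more highly charged ions. Near-physiological NaCl can remove most of the compact population, with hardly any compensation from attached sodium.

Here is how to settle it for your sample.

1. Mark the acidic and basic residues and confirm that they cluster. If like-charge repulsion dominates, or the fragment binds metals specifically, salt might act the other way.

2. Add up concentration times charge squared for every ion, then halve it: I = ½Σcᵢzᵢ². Your options give 25, 180 and 125 mM. Being volatile does not exempt ammonium acetate. Take the lowest, or go to about 20 mM. This choice matters most.

3. Treat a switch to Tris or phosphate as its own experiment, because buffer identity also affects size.

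4. Acquire replicate mobility data across the entire charge envelope, using matched emitters and the same soft source conditions. Your 8+ trace could look unchanged while much of the protein moves to higher charges.

5. Scale each state's collision cross section distribution to an area of one, weight it by its share of total signal, and add the curves. Compare their mean and compact fraction between solutions.

6. Take a strong, low-charge peak forward only once its mobility shows it is compact.

For controls, sodium count should scarcely alter the cross section at fixed charge, and a similarly sized folded protein should not swell. NMR diffusion should slow if salt expands your fragment, and coarse-grained simulations offer another check.

These checks matter because the evidence is from a single disordered protein and includes no unfolding curves. Trapped gas-phase ions show how populations shift, without revealing exact solution structures.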